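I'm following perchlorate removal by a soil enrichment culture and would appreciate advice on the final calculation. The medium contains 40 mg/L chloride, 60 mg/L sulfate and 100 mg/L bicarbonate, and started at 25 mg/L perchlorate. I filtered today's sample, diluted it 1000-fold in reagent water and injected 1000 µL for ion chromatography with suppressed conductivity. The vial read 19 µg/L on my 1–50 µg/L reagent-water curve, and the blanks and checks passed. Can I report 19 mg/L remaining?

Your thousandfold dilution leaves the major anions at about 0.1 mg/L or less, so the vial closely resembles your standards.

Undiluted, such salts can make perchlorate near 1 µg/L read 30–50% low and hide an exceedance, especially with larger injections and lower concentrations. That effect varies between labs, so check a low spike if you ever run undiluted medium at trace levels.

Here the interfering anions are negligible and the reading is well within your curve. Multiply by 1000 and report 19 mg/L, with no cleanup or correction.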